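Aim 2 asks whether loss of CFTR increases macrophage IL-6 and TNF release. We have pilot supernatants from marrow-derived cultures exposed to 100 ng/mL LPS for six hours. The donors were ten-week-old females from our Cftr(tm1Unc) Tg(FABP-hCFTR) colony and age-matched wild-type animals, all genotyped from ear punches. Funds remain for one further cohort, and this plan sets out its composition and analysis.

We will spend the remaining funds on Cftr-null donors that lack the rescue transgene, together with their wild-type littermates. Expanding the pilot would not answer the question, because FABP-hCFTR is expressed in macrophages as well as intestine and could conceal an effect at any sample size. Such functional masking is plausible, although it has not been demonstrated.

Cultures will enter the analysis only after their CFTR status is established. DNase-treated macrophage RNA will be tested separately for the disrupted region of mouse Cftr and for human CFTR, which a mouse-specific assay would overlook. Wild-type macrophages and Calu-3 cells will be positive controls, and reactions omitting reverse transcriptase will reveal DNA carryover. Null cultures must be negative in both assays and on an immunoblot that detects CFTR from either species.

The primary analysis will compare log cytokine concentrations between genotypes, with one value per donor and 95% confidence intervals. Pilot readings will appear separately, labeled as lacking mouse Cftr with probable human CFTR expression, and will support no claim that CFTR is unnecessary.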